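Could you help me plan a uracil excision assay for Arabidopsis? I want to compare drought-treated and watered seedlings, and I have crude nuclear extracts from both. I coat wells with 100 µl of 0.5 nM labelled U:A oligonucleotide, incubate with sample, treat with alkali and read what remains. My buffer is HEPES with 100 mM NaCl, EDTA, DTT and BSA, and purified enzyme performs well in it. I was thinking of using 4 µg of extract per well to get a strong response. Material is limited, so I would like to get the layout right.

Your buffer needs one more ingredient, which is competitor DNA. Each well holds at most 50 fmol of substrate, and nuclear extract is rich in proteins that can bind it and keep the glycosylase out. At 4 µg, both extracts could look dead despite the salt and BSA. Purified enzyme would give you no warning.

1. Add herring sperm DNA at 1 µg/ml to all extracts and standards before they reach the wells. This should make far more difference than any other adjustment.

2. Since plant extract is a different material, try concentrations on either side of that with 4 µg of protein. Keep the lowest that gives maximal cleavage without affecting the standards.

3. Reserve wells for an accessibility test. Give some extract and others buffer, then add excess purified glycosylase to both before alkali. Less cleavage after extract suggests that the substrate is still masked.

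4. Describe the standards' retained signal by y = A·exp(−Bx) + C. Sample activity is then x = −ln[(y − C)/A]/B. Dilute and repeat anything close to the plateau.

5. Run twofold dilutions down from 4 µg for both treatments, and compare them where activity per microgram is constant. A decline at higher loads sends you back to step 3. For weak but proportional activity, consider U:G substrate, which may be processed around five times faster.

6. Include lesion-free oligonucleotide, which should remain intact, and wells with uracil glycosylase inhibitor, which should lose most activity if a UNG-type enzyme dominates.

Without competitor, expect little activity up to about 0.5 µg and growing inhibition beyond it. The evidence for that figure is narrow, and masking is an inferred explanation. DNA carried over from your nuclei could also raise the threshold. If you can spare the extract, one dilution series without competitor will show where yours lies.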